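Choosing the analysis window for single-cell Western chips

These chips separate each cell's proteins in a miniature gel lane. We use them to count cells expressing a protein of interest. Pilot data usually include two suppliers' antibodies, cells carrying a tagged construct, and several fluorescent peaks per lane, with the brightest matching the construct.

Validate each candidate peak separately before fixing the window, because the target may be a dimmer, faster one.

1. Add an antibody against an unrelated region, since overlapping immunogens can give different suppliers the same bright off-target.

2. Take the reference position from cells expressing untagged protein, since tags can slow migration disproportionately and create a false match.

3. Most importantly, compare verified knockout or knockdown cells with parental cells using every antibody, since genuine signal must decrease.

4. Count only a peak passing all three checks, or you may be counting cells that express another protein.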